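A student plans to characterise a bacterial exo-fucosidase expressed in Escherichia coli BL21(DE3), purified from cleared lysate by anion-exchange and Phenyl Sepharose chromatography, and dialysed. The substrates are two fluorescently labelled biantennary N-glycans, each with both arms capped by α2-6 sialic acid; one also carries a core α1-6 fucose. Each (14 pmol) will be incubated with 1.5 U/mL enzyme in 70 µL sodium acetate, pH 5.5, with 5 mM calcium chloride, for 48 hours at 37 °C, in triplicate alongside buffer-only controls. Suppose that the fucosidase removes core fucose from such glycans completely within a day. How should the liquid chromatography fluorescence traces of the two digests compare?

The two digests should look essentially identical, each showing one main peak at the position of the non-fucosylated, disialylated glycan. The fucosylated substrate will shift completely from its buffer-control position, earlier on HILIC, while the other stays put.

Two days might give contaminating E. coli glycosidases time to trim the arms. However, exoglycosidases work inward from the ends, and both arms are capped with sialic acid. Trimming would need a sialidase first, which BL21(DE3) is not known to make, so any galactosidase or hexosaminidase surviving both columns has nothing to attack. Core fucose removal finishes within a day, leaving the same labelled product in both tubes.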